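A hasty reader, seeing that older people with less of a spinal fluid protein have freer water movement in their white matter, would declare a biological link. Yet enlarged fluid cavities in the brain may produce both readings, by diluting the protein and adding fluid signal to the scan.

Likewise, a soft legume gel suggests a weak protein network. But calcium can thicken the starting mixture enough to trap air, and heating enlarges the bubbles, so the softness probably owes something to holes. In both cases, something besides the property of interest may move the measurement.

**Exercise**

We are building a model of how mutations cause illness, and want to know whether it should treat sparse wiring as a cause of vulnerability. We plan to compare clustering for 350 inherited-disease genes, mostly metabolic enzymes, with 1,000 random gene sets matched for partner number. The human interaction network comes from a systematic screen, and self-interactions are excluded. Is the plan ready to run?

**Solution**

Not until we ask what else separates the groups, since any other trait that moves a score gets credited to the group's label. Clustering corresponds to gel hardness, and gene function to the trapped air or enlarged cavities. Metabolism is sparsely connected, so these genes will tend to look unusually unclustered, and the model could mistake ordinary enzyme wiring for vulnerability.

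Disease genes concentrate in functions with their own network positions. Neither systematic screening nor matching partner number corrects this, so use non-disease controls of the same functional composition.

Unlike cavity volume, function isn't one number: each gene brings several annotations. Choose several dozen broad Gene Ontology process terms and draw 350 annotated non-disease genes. Swap members with outsiders at random, accepting only swaps that reduce the summed squared differences from the disease set's term counts. Build 1,000 sets independently, and report clustering against both these and unmatched sets.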